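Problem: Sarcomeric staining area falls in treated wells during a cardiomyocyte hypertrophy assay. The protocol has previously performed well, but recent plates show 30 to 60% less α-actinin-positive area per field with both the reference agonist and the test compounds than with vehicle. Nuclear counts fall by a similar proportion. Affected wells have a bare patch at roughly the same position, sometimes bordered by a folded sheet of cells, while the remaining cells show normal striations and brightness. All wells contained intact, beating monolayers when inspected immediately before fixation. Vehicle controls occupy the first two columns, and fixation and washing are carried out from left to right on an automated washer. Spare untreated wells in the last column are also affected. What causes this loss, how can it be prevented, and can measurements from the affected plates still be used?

The monolayer is almost certainly being torn off during automated fixation or washing. It was intact beforehand, nuclei and α-actinin disappear together, and a folded sheet beside a consistently placed gap indicates a dispensing jet or aspiration tip. The affected untreated wells show that the loss follows plate position, which the layout makes look like a treatment effect. Later columns may receive harsher flow, sit closer to the tips if the plate is tilted, or spend longer drained.

To confirm this, process an untreated plate rotated 180 degrees, inspecting it after each step. The damage should follow the washer's orientation. A patch beneath the aspiration tip implicates tip height or suction, whereas one where the stream lands implicates dispensing.

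For prevention, clean the manifold and check the plate definition and carrier leveling, since the protocol used to work. Raise the aspiration tips to leave about 30 to 50 µL in a 96-well plate, dispense slowly against the wall, and refill promptly, adding a wash to offset the residual volume. Fix before any washing by adding an equal volume of 8% paraformaldehyde directly to the medium for 15 minutes. Gentle manual processing is the fallback, and fresh coating or lower seeding density helps if sheets still lift. Distribute controls across future plates.

Total α-actinin area per field from the affected plates is not usable, and the lower nuclear counts are not evidence of toxicity. Dividing area by nuclear count does not fully rescue the data, because detachment may be selective and neighboring cells can retract. Per-cell measurements from intact regions well away from tears can provide provisional results, provided that the same exclusion rule is applied blind to every well, the untreated last-column wells match vehicle, and the reference agonist shows its usual effect. Any medium collected before fixation remains valid for measuring secreted NT-proBNP. Because treatment and position are confounded, repeat the experiments that support any firm conclusion.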